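A biochemist comparing treatments for Fabry disease would naturally assume that total stored lipid is the fairest yardstick. In mouse kidney, however, replacement enzyme clears some forms while others, for unknown reasons, barely budge. Add them together and quite different treatments look alike. A total is a poor guide whenever its ingredients go their separate ways.

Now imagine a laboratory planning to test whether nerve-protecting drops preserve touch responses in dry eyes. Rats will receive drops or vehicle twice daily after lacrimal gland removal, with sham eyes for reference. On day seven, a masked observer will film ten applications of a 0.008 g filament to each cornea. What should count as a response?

The obvious answer, any blink, is another total, in which blinks as the filament leaves could cover for blinks missing while it presses. Pressure blinks are the counterpart of the clearable lipid, and release blinks are the extra pool. Unlike the stubborn lipid, though, this pool can grow. The evidence is still slim, but a week after surgery, dry eyes can blink less than controls under pressure and so often on release that they seem hypersensitive overall. The laboratory could miss the very deficit that its drops are meant to prevent.

Subtracting a constant background will therefore not do, and the two kinds of blink must be scored separately. Hold each press for a consistent time, and find the contact and departure frames. Judge the drops by the percentage of presses in which closure begins between those frames. Record fresh closures just after departure as release blinks, and publish release-only and combined percentages too. A one-second hold and half-second release window are starting points to settle on blinded pilot footage.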